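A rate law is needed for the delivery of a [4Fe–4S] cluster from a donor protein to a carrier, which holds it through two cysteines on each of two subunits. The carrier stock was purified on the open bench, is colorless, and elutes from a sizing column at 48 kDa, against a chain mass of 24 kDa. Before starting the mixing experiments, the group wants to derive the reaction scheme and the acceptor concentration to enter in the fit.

The scheme depends on the starting species. Two chains P sharing a colorless stray metal M give P₂M, which elutes like true P₂. Fitted rates could then describe metal displacement, with free monomers never represented. First, therefore, strip overnight at room temperature (100 mM dipicolinic acid, 25 mM MOPS, pH 7.0), remove the chelator and resize. If monomer appears, a folded cysteine-to-alanine mutant is monomeric, and anaerobic cluster addition dimerizes only wild type, the net reaction is 2P + cluster → P₂(cluster). Use stripped monomer as acceptor, entering the full chain concentration.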